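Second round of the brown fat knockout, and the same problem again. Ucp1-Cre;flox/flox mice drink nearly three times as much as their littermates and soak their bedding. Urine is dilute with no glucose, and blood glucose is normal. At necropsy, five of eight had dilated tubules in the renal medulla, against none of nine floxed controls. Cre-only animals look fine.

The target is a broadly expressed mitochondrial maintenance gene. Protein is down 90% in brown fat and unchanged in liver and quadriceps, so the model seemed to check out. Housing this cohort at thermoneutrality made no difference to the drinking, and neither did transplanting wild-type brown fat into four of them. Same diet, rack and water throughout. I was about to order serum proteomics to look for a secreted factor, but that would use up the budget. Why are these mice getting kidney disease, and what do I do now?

My best bet is that you are deleting the gene in the kidney itself. Ucp1-Cre is also active outside fat, including in renal collecting ducts, and mitochondrial failure there would explain both the dilated tubules and the dilute urine. The failure of thermoneutrality and transplants to help also argues against a brown fat cause. Hold off on the proteomics.

Start with PCR for the recombined allele in dissected medulla and papilla, carefully cleared of perirenal fat. Use brown fat as the positive control and floxed littermate kidney as the negative. Then stain your necropsy sections for the target alongside aquaporin-2, since a whole-kidney blot could easily miss the loss. A Cre reporter cross would also map it, but absent Ucp1 expression in adults rules nothing out, because brief earlier expression deletes permanently.

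The other candidate is deletion in the hypothalamus, where this driver is also active, affecting vasopressin or thirst. Heavy urine flow could then dilate the tubules secondarily. Measure urine osmolality before and a few hours after desmopressin, alongside controls. Little response points to the kidney, while strong concentration points to the brain. Avoid water deprivation, as these mice could dehydrate quickly.

If the kidney has recombined, try local delivery of an AAV with adipocyte-specific Cre into the brown fat of floxed mice, or adult induction with Ucp1-CreER, checking the kidney again either way. Adipoq-Cre is a useful comparison if you can accept deletion in white fat. Treat your existing metabolic data as potentially confounded, and revisit a secreted factor only if the drinking persists with kidney and brain shown to be spared.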